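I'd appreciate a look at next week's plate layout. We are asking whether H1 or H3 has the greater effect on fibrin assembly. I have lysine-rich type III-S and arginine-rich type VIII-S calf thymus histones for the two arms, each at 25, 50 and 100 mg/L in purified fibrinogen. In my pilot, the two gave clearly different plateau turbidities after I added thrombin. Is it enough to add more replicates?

Change the reagents first, and compare recombinant H1 with recombinant H3. Although III-S is mostly H1, tryptic LC-MS/MS puts H4 and H2 variants well ahead of H3 in VIII-S. More replicates cannot fix that attribution.

If you retain VIII-S, describe that arm as mixed core histones, in mg/L, with the lot recorded. Evidence on its makeup is thin, so test each lot by LC-MS/MS plus a gel or immunoblot. Your differing plateaus do not authenticate either bottle, because VIII-S may raise turbidity as much as III-S or far less.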